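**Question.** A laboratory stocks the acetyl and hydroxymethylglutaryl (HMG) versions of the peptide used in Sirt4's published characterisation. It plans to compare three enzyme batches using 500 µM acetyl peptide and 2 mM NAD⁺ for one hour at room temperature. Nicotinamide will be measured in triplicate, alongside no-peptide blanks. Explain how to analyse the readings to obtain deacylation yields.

**Model answer.** The plan infers one product from total turnover. Such estimates are too high when something else adds to the total, just as calipers exaggerate a small tumour in a mouse's cheek by including muscle.

Here that would require an appreciable source of nicotinamide that the blank lacks. HMG peptide supplies one by stimulating Sirt4 to hydrolyse NAD⁺ without deacylation. Despite being a good substrate, it yields only about 0.4 product per nicotinamide.

These reactions, however, contain the acetyl version, for which release and deacylation agree at about 1:1 under these conditions. The ordinary analysis is sound. Subtract each batch's blank, take the remaining nicotinamide as the concentration of deacetylated peptide, and divide by 500 µM. Report each batch's mean yield and standard deviation.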